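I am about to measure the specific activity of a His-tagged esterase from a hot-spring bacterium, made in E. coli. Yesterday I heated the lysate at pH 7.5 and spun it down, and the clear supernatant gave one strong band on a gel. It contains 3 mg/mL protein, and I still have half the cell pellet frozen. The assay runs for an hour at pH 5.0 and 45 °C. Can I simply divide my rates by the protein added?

You can only do that if the protein stays dissolved at pH 5.0. An enzyme that survives heating near neutrality can largely precipitate in acid, so your calculation could count protein that has dropped out. Evidence for this comes from just one enzyme, so test yours.

Hold an aliquot at assay concentration, pH 5.0 and 45 °C for an hour. Centrifuge it, run equivalent amounts of pellet and supernatant on SDS-PAGE, and confirm hydrolysis of a known substrate. If the esterase remains soluble and active, keep the batch.

If it precipitates, use your frozen cells and omit the heating. Lyse in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C, leaving out PMSF if this is a serine esterase. Clarify, bind to nickel or cobalt resin, and wash with neutral buffer. Elute at pH 7.4 with about 240 mM imidazole and desalt at that pH. Acidify only when mixing reactions, measure their final pH, and repeat the solubility check.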